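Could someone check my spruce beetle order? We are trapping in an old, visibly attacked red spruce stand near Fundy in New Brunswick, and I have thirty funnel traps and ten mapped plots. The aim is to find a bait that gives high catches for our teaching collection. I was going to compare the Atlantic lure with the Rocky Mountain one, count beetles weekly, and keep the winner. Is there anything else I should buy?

Get MCOL, seudenol and spruce terpenes, and deploy them together without frontalin. That combination reflects what eastern beetles produce, and in your province it may bring in around four to ten times as many as the Atlantic product. Both lures on your order contain frontalin and neither pairs MCOL with seudenol, so you would probably be choosing between two weak options. Let local emissions decide your candidates.

In each plot, randomly place the eastern blend, that blend plus frontalin, and the Atlantic lure, 15 m or more apart with the same terpenes. The evidence covers few places and does not prove frontalin repellent, but this layout checks both the gain and the omission.

Add up each trap's catch by species and sex, watching for eastern larch beetles and counting predators. If a cup spills, exclude that week for the entire plot. Run a Poisson mixed model, count ~ lure + (1 | plot), inspect overdispersion, then apply a likelihood ratio test and Tukey comparisons. Plan on only about a quarter being female.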